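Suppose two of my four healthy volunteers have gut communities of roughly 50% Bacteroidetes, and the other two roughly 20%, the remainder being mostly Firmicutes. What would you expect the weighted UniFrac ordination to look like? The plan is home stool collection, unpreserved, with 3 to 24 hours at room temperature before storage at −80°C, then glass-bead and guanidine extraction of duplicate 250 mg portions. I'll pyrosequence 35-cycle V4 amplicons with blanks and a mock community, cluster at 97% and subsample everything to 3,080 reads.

Your contrast is 30 percentage points, or a fourfold difference in the ratio of Bacteroidetes to everything else, so any artefact needs to be about that large.

Some bacteria will grow or die during 3 to 24 hours at room temperature. But stool already holds roughly 10¹¹ cells per gram, leaving little room for further doublings, and dead cells' DNA largely persists over a day. Minor aerobe-tolerant groups can bloom, but even a tenfold rise from 0.1% reaches only 1%. I would expect phylum shifts of a few points, perhaps ten at worst.

Extraction and PCR could also skew proportions, and 35 cycles will probably reach plateau and add chimeras. However, bead beating opens most Firmicutes, the biases are largely shared across samples, and your mock community will reveal gross distortion. Sampling error at 3,080 reads is only about one point.

I would expect the first axis to separate the two Bacteroidetes-rich volunteers from the other two and to carry most of the variation, because weighted UniFrac responds strongly to abundance shifts across deep branches. Duplicates should sit close together, while volunteers within each pair separate on later axes according to their particular families and genera. The measured percentages may shift somewhat, but the split should survive.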